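When does finding something in a sample mean that it was taken in? I've been reading about phytoplankton grown with selenite. Saline washes leave some clinging to the cells, and the extract reports it as internal. Adding phosphate removes more, probably by competing for surface sites.

Then there are tsetse surveys. PCR on a whole fly detects parasites that were simply swallowed with blood, exaggerating infection. Testing heads, where that residue reportedly clears quickly, reduces the error. In both, material that comes along with the specimen is mistaken for part of it.

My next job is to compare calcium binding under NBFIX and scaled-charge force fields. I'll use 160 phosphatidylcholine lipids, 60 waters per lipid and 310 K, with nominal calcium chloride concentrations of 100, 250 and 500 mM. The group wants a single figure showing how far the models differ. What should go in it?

The customary density profile also gathers up everything in one place, so it will credit the membrane with whatever is passing through. Hydrated calcium among the headgroups is my surface selenite, or my blood meal. NBFIX cuts direct contacts while allowing ions to stay at that depth, so on phosphatidylcholine two similar curves can conceal much weaker NBFIX binding. My figure would understate the gap.

I have nothing to wash or cut off, since the populations intermingle, but coordinates let me sort them. I'll score an ion once if it lies within 0.325 nm of any phosphate or carbonyl oxygen. The figure will show mean bound ions per lipid against the concentration measured far from the bilayer, one point per run. Any phosphatidylserine follow-up needs carboxylate oxygens included and the ranking tested again.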